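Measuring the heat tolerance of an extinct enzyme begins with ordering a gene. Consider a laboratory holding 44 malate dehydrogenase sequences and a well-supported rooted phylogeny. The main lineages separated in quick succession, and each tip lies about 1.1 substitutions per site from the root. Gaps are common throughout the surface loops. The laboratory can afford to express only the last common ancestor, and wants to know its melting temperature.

Ordinarily, the known phylogeny would guide a phylogeny-aware aligner. In families like this, however, supplying it can worsen the root with PAGAN, and with Clustal Omega too, although PRANK benefits. You could end up melting the wrong protein.

Align with MAFFT L-INS-i (`--localpair --maxiterate 1000`), which tends to recover deep ancestors better. Merging unrelated residues appears less harmful than separating homologous ones, which probably adds false ancestral residues. Reconstruct on the known phylogeny. Because this advice rests on simulations, check disagreements with a tree-guided PRANK ancestor before ordering.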